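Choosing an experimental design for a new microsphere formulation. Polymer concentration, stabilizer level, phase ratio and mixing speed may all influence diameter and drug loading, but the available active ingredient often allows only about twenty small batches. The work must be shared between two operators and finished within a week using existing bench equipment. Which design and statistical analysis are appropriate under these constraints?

Use a two-level full factorial with 16 batches plus four center points. It estimates all four main effects and six two-factor interactions separately, and gives a check for curvature.

- Treat the operators as blocks, splitting the runs by the sign of the four-factor interaction. Each makes eight factorial batches and two center points, about three a day, leaving a day for assays.
- Choose wide but workable ranges. For solvent evaporation, reasonable starting points are 2 to 6% polymer, 0.5 to 2% stabilizer, phase ratios of 1:5 to 1:15 and 500 to 1,000 rpm. Try the riskiest combinations without drug first.
- Randomize each operator's run order, keep vessel and impeller or stir bar geometry fixed, and have one person do each assay.
- Share one stirrer if possible, since magnetic models can give different diameters at the same rpm setting. If you need two, assign one per operator so the block absorbs the offset. Compare their center points and main effects, and confirm final settings on the stirrer you will keep using.
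- Fit regressions for log diameter and drug loading, including block, main effects and two-factor interactions. Check residuals and curvature, and report effects with confidence intervals.

Overlay the predictions to find settings that meet both targets. Center points can reveal curvature, but cannot identify which factor causes it.

If twenty batches must also cover confirmation, or you expect an optimum inside the ranges, choose a 13-run definitive screening design with an extra center point for blocking. It separates interactions less clearly, but leaves six batches for follow-up, including three at the chosen settings.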